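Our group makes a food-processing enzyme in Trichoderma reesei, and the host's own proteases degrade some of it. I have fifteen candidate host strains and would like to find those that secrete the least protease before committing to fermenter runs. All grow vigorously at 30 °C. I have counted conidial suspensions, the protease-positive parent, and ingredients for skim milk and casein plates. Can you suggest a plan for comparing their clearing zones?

Most people would incubate the plates and measure them straight from the incubator. With a vigorous fungus, however, mycelium can cover the agar as quickly as it clears, and a good secretor can pass for the low-protease host you want. Reading sooner may not help, since little enzyme has built up. Instead, stop the colonies with cold and let the enzyme already released go on slowly digesting outward.

The schedule below comes from limited experience with Aspergillus oryzae, so begin with a pilot.

1. Pour skim milk plates to equal depth. Use one nitrogen source throughout and leave out nitrate, which can hide weak producers.
2. Spot about 1,000 conidia per plate, in replicate. Include the parent and uninoculated plates.
3. Incubate for 3 days at 30 °C, then outline and photograph each colony. Shorten this stage if little open agar remains.
4. Bag the plates against drying and keep them at 4 °C for 7 days. This is the step that lets hidden clearing emerge.
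5. Photograph the pilot during that week. Confirm that colonies stay inside their outlines, the parent clears past its edge, and the blanks stay cloudy. If growth continues in the cold, the method is unsuitable. If halos were already wide before chilling, you can skip the hold.
6. Run all fifteen candidates on one fixed schedule. If you add casein plates, flood them with 0.4 M trichloroacetic acid just before reading, which precipitates intact protein and ends the assay.
7. Report colony diameter C, outer clearing diameter H, and halo width, (H − C)/2.

Use large differences to make a shortlist. A missing halo does not establish that a host lacks protease, particularly as some enzymes work or diffuse poorly in cold agar. Before booking the fermenter, assay the finalists' supernatants at your process pH and temperature.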